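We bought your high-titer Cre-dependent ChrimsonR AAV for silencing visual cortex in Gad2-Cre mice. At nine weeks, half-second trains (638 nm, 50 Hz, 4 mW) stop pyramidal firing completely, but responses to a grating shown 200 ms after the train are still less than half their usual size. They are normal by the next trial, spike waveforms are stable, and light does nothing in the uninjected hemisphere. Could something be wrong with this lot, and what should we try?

A faulty lot is unlikely, since the virus is silencing well. More likely, 50 Hz is faster than you need and is making inhibition outlast the light. ChrimsonR normally closes within tens of milliseconds, but with high titer and nine weeks of expression, the circuit can take much longer to recover from a fast train. Stable waveforms and your uninjected control argue against damage or a light artifact.

Start by lowering the rate. Try 2 ms, 2 mW pulses at 10 Hz, compare 5, 20 and 40 Hz, and keep the lowest rate that gives nearly complete suppression. The 10 Hz starting point is for motor cortex and may not suffice in visual cortex, so check for spiking between pulses during a grating. At each setting, present gratings 0.1, 0.2, 0.5, 1 and 2 s after the train, watching fast-spiking units as well as pyramidal cells.

- If interneurons keep firing after the light even at low rates, excess opsin drive is the likely cause. Try 0.25, 0.5 and 1 mW, and keep the weakest setting that still silences.
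- If they stop promptly but responses stay low, suspect slow GABA-B inhibition or network recovery. Shorter, weaker trains should help here too.
- If recovery is identical at every setting, check with a photodiode that the laser goes fully dark, because ChrimsonR can respond to dim leakage.

If no setting works, compare 1:5 and 1:10 dilutions in new animals at three to four weeks, and hold that window constant. If you need recovery within 200 ms and still can't get it, try ChR2 or the faster red opsin f-Chrimson. Send the lot number and recovery curves if diluted virus behaves the same way.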